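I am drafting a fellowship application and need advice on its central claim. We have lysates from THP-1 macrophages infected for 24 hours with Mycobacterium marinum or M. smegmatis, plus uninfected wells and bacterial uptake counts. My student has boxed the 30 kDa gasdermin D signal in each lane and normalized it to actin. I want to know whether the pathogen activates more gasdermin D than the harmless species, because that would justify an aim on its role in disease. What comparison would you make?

Rerun both infections beside an LPS plus nigericin reference, and compare the species using only the band that aligns with its cleavage product. Prepare it from differentiated THP-1 cells with four hours of 100 ng/mL LPS and 30 minutes of 20 µM nigericin.

Your student's boxes may each enclose two fragments. Mycobacteria, including M. smegmatis, can generate a close doublet in these cells, with the canonical fragment expected on top. A combined box inflates the value by 1 + (other band ÷ matching band). If that factor differs between species, it could create a difference or conceal one. Changing antibodies is no safeguard, because different antibodies can see both bands.

Separate the region thoroughly on a 12% Bis-Tris gel and avoid saturation. Calculate matching band/actin for each independent infection, check that uptake was similar, and compare those values. Tabulate any second band separately without calling it inactive. This pattern is not widely documented, so your rerun will show whether it affects your samples.

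The presence of either band alone would not support a link to virulence.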